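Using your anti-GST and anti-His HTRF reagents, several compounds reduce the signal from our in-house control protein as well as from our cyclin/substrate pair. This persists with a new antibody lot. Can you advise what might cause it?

Assuming your control carries both tags on one unrelated protein, the compounds are most likely interfering with detection. Seeing the same effect with a new lot makes faulty antibodies unlikely.

There are three main causes to consider:

1. The compounds may absorb excitation light or quench the donor. Compare raw 620 and 665 nm counts with DMSO wells. A fall at 620 nm suggests this, while a large rise suggests compound fluorescence, which also lowers the ratio. Lower compound concentrations may help.
2. They may disrupt antibody binding to a tag, typically lowering 665 nm while 620 nm holds. Test an unrelated GST-His protein, then biotinylated GST and a biotinylated His peptide with streptavidin detection, and replace whichever tag is affected.
3. Aggregates or metal contaminants may be affecting the proteins. Retest with 0.01% Triton X-100 and with repurified compound. Check your donor's tolerance before trying EDTA.

If your control contains the cyclin or substrate, real binders could also lower its signal. In that case, run plain His-tagged GST at the same concentration, and test compounds that spare it for direct binding.

The quickest start is to titrate the compounds against the cyclin pair, the control and donor antibody alone on one plate, with matched DMSO. Dilute the control to give a signal similar to your assay's, since excess protein can distort the comparison.

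With a control containing neither partner, overlapping curves point to an artefact, whereas a compound roughly tenfold more potent against the cyclin pair is still worth pursuing. Confirm those, and any unresolved favourites, by an antibody-free method such as fluorescence polarisation or SPR.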